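When does a negative result rule something out? Antibodies can remove nearly all of a mouse's circulating neutrophils yet barely slow the breakdown of an implanted gel. Disabling oxidant production in these and related cells essentially stops it, so the few survivors may suffice. Cells that escape a tool can hold the very activity being tested.

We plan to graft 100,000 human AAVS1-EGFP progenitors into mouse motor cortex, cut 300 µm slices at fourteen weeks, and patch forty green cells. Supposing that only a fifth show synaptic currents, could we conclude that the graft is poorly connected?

That conclusion trusts the label to reach every neuron, as the antibody was trusted to reach every neutrophil. Here the escapers go unrecorded, taking their connections out of the count.

EGFP can be silenced during neuronal differentiation, even at AAVS1. If mature neurons fade most, which is plausible but unproven, green cells understate maturity and connectivity. With half the neurons visible, a fifth would allow anything from 10% to 60% overall.

1. Identify neurons by human nuclear antigen and NeuN, with the green channel hidden.
2. Score the fraction bright enough to patch in each animal, using native fluorescence calibrated against live slices.
3. Patch dim and dark cells too, filling them with red dye to confirm their identity afterward.
4. Until then, report the result for reporter-positive cells only.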